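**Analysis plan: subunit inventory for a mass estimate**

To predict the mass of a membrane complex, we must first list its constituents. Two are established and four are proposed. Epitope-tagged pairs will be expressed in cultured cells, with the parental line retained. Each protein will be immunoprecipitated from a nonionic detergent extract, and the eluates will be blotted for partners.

A quick tally of reciprocal pairs could omit constituents and understate the mass. Real subunits often precipitate in only one direction in the ER membrane protein complex of insect-stage *Trypanosoma brucei*. Outcomes are not alike in all laboratories, so our established pair will show whether this applies here.

We will lead with native gels of mildly solubilized membranes to resolve intact assemblies, discounting each antibody's parental bands. The same extract will supply both immunoprecipitations, controlled by omitting tagged bait and probing an unrelated protein.

If the established pair co-migrates with one-way recovery, reciprocity will be waived. If recovery is mutual, one-way candidates will be examined after depletion of an established subunit, where losing the native band but retaining the protein supports membership. Native gels will be set aside if mild extraction destroys the complex.

Missing candidate bands will be sought at decreasing detergent concentrations before retagging or exclusion. The mass calculation will include proteins with reproducible co-migration and specific co-precipitation in either direction.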